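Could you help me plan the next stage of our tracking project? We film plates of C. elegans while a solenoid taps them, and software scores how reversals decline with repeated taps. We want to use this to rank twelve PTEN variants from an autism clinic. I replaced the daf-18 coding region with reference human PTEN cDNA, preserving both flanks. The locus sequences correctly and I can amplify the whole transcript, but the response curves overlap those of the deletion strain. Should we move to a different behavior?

It would be premature to report that human PTEN cannot support tap responses. Between the daf-18 promoter and daf-18 3′ UTR, PTEN can be fully transcribed and still act like a null, although one copy in another layout can restore the behavior toward wild type. Changing assays would leave that problem in place, so I would rebuild the strain.

1. Keep the native promoter and follow it with GFP::T2A, in-frame PTEN ending in a stop codon, and the unc-54 3′ UTR. Put a loxP-flanked cassette with neomycin resistance and pharyngeal GFP downstream. This step matters most, and you should adopt all of it. Too little protein is only a plausible explanation for the failure, and the UTR's effect has not been separated from the other features.

2. Cut just past the start codon and repair with arms of about 500 bp from either side of the worm reading frame. Retain the cassette. Expression begins on integration, and the marker helps in crosses.

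3. Use the same guide and arms to make a null that lacks PTEN.

4. Track wild type, this null and the new reference strain on the same day with identical tap settings. Treat each plate as one replicate. Recovery may be incomplete, so proceed only if the separation from the null is comfortably larger than the scatter among plates.

5. If the curves still overlap, overexpress PTEN in the relevant neurons from an extrachromosomal array. Recovery there suggests that the knock-in's expression needs more work. Another RT-PCR cannot settle this.

6. Once the reference works, build all twelve variants identically and compare them with it. Add inactive PTEN-G129E, which should track with the null if rescue requires enzyme activity.

Support for this design is limited to this gene, and it would not suit a project on regulation through the daf-18 3′ UTR.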